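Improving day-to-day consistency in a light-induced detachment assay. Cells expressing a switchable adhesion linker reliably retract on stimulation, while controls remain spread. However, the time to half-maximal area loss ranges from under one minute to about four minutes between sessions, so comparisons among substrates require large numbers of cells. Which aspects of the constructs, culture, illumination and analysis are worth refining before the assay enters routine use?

Start with light dose and temperature, then expression level. Retraction time combines the switching of the linker with the cell's mechanical response, and it helps to establish which is varying.

Measure irradiance at the sample each session, with fixed objective, field size and pulse interval. Run a dose series once, then work at two to three times the dose at which retraction stops accelerating, provided controls remain unaffected. If saturating light removes the variation, illumination was the cause. Hold the medium at 37 °C, measured in the dish, allow 15 to 20 minutes for equilibration, and exclude activating wavelengths from room and focusing light.

For the constructs, use a stable line sorted for a narrow expression window, since excess linker can prolong attachment. If there are two components, fix their ratio with a single vector. Any endogenous counterpart can carry load in parallel, so a knockout background is more consistent than a knockdown. Bank the sorted cells and use them within about ten passages.

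If your switch is AsLOV2-Zdk2, links can reform between pulses and delay retraction. Try shorter intervals, then the AsLOV2 V416L variant, which rebinds more slowly and disconnects more reliably while holding nearly as much force in the dark. It may not reduce variation between days, so compare it with your current line over several sessions, and check recovery if you need it.

Variation that persists with uniform switching usually reflects contractility or coating. Keep one serum lot and one matrix lot, standardize coating and harvest density, and assay isolated cells at a fixed time after plating, such as three hours, within a 30 minute window. Imaging the loss of a tagged linker component from adhesions, if the design permits, is the most direct diagnostic: constant release with variable retraction implicates the cells or substrate.

For analysis, acquire every five seconds or faster, with a two minute baseline, and automate segmentation. Fit lag, rate and extent separately, because half-time conflates lag and rate, and report nonresponders separately.

The greatest saving will probably come from running every substrate in each session, in randomized order, alongside a common reference. Analyze log half-times with session as a blocking factor. Around 15 to 20 cells per substrate in each of four sessions is a reasonable start, since extra cells within one session cannot average out differences between days.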